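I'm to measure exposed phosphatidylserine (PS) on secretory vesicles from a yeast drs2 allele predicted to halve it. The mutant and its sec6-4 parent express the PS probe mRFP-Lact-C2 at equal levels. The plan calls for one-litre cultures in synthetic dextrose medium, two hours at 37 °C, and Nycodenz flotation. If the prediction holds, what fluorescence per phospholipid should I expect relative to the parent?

Most people would ask about unequal amounts of probe, but expression is matched. What bothers me is equating everything recovered in a fraction with one specific thing. Other contributions can keep such a total high even when the thing itself is gone. I remember that a structural protein can pellet abundantly from cells making no recognisable virus-like particles, probably riding on shed membrane. If some fluorescence reaches my gradient peak regardless of PS, the mutant will read above 50%, and I might reject a correct prediction.

Reasoning won't tell me how far above. The known fact, thinly supported and unexplained, is that this background changes with medium and can be around two-thirds of the parent's signal in mine. Halving the remaining third gives about 83%, and even complete loss gives about 67%.

I'll measure my own floor with PS-free sec6-4 cho1Δ cells carrying the probe, grown alongside in the same medium, with 1 mM ethanolamine for everyone. The number to compare with one half is (mutant − floor)/(parent − floor), calculated for several independent preparations because subtraction magnifies the uncertainty.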